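A drug that closes one entrance may increase traffic through others. Block N-type calcium channels in a neuron's dendrite, and calcium entry can actually rise. Those channels activate potassium channels that end the voltage spike, so without them the spike lengthens and more calcium enters elsewhere. The total conceals the blockade.

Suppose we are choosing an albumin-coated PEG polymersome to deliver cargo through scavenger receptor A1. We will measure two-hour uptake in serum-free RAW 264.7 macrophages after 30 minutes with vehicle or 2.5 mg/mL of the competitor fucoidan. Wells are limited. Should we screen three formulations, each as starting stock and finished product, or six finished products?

Either screen judges one entrance by total traffic, which misleads whenever the blocker also encourages entry. Fucoidan corresponds to the channel blocker, and particle fluorescence to calcium. In these conditions it raises uptake of bare polymersomes across surface chemistries. That could cancel the drop from receptor blockade, and we would discard a good carrier.

Take the three formulations. The electrophysiologist can block the potassium channel first, but fucoidan's enhancement is unexplained, so we must measure it. For each surface, run bare stock and coated product with and without fucoidan, subtract cell-only background, and compare their fucoidan-to-vehicle ratios. Favour carriers whose uptake falls while their stock's rises, and keep those that stay flat against a rising stock for a knockdown test.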